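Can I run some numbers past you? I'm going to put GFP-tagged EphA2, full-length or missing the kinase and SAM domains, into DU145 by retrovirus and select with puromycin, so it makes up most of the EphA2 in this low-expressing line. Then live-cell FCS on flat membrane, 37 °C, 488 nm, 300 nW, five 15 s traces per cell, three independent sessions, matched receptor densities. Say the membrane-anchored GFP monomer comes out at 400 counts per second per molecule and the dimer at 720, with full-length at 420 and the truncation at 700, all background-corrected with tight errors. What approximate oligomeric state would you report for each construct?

Let's start with our ruler. The dimer standard gives 720/400, or 1.8 times the monomer brightness. Falling short of two is expected when some GFP is dark, and here it implies that roughly 80% is fluorescent. Each additional subunit therefore adds about 320 counts per second. Full-length comes to 1 + 20/320, or about 1.06 subunits, and the truncation to 1 + 300/320, or about 1.94.

Could untagged endogenous EphA2 hide full-length dimers by pairing with our tagged receptor? To pull a true dimer from 720 down to 420, more than 90% of the partners would have to be untagged. With the tagged protein making up most of the pool, we are far from that. A small endogenous share would only make us slightly underestimate association.

We might also wonder whether removing the kinase and SAM domains changes GFP's brightness by moving it closer to the membrane. But that shift is a few nanometres in a focus hundreds of nanometres wide, and the tag remains in the cytosol, so it can't plausibly produce a 1.7-fold increase. Matched densities also remove concentration as an explanation.

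We'd report full-length EphA2 as predominantly monomeric and the truncation as approximately dimeric at these densities. Brightness is an average, so the latter could include monomers and some larger oligomers. The result supports the deleted region restraining self-association.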